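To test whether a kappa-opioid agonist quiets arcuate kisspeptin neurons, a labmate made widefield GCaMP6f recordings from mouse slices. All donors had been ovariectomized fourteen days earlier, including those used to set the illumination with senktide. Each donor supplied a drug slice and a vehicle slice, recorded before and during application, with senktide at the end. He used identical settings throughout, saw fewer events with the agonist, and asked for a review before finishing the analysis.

His fixed settings are appropriate. Reusing settings causes trouble in this preparation when they are chosen on intact tissue and carried over to gonadectomized tissue. The latter can be severalfold brighter at rest, and stimulation can then push it beyond the camera's range. In this experiment, every donor had the same surgery and recovery period, and the light was chosen on equivalent tissue under strong stimulation. Drug and vehicle slices also came from the same animals. There is no difference in gonadal state to accommodate, so he can finish with the usual analysis.

He should begin with routine quality control, correcting movement and checking focus, bleaching and raw peak values. The same exclusion rules should apply to drug and vehicle recordings.

Next, he should outline the cells, subtract background and estimate resting fluorescence, F0, from event-free frames. Each trace then becomes ΔF/F0 = (F − F0)/F0. Events should be detected with a threshold scaled to that cell's noise, using one rule for the whole dataset.

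He should then count events over equal windows before and during application and divide by the duration to obtain rates. Subtracting the earlier rate from the later one gives each cell's change. Comparing those changes between agonist and vehicle separates the drug's effect from any decline over time in the chamber.

The statistical model should account for cells within slices and slices within mice. Plotting each mouse's pair of values will show whether the effect is consistent across animals.

If the rate falls further with agonist than with vehicle, he can report that the drug suppresses calcium events in slices from ovariectomized mice. His methods should state the shared power, exposure and gain. Nothing in this design calls for separate illumination levels or repeat recordings.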